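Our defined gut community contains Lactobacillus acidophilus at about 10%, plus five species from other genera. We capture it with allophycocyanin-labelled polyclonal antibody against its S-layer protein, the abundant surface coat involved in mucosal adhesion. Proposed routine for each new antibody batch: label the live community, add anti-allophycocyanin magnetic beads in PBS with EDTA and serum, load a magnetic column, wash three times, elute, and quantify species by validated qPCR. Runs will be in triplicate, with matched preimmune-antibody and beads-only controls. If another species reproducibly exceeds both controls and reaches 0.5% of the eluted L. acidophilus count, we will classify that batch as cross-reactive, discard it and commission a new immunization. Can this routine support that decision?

Your qPCR will tell you whose DNA reached the eluate. A species can get there because the antibody recognizes it, because it sticks to the beads or column, or because it travels with L. acidophilus. Only the first justifies discarding a batch.

The beads-only control covers sticking to beads and matrix, and the preimmune control covers general immunoglobulin binding. Validated qPCR addresses misidentification, and triplicates address sporadic carryover. However, neither control retains much L. acidophilus, so anything attached to those cells washes through in the controls and is retained only with the specific antibody. That is exactly the pattern you would call cross-reactivity.

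This is a real risk in a live community, since the S-layer is an adhesive surface and lactobacilli can coaggregate with other genera. EDTA weakens cation-dependent contacts and serum blocks some nonspecific binding, but neither guarantees single cells, and washing need not separate an aggregate held by the magnet. Your threshold is only about one passenger per 200 captured cells. The coat is also noncovalently attached, so shed protein could settle on a neighbour and have it labelled by a perfectly specific antibody. Both effects could repeat across triplicates and recur after a new immunization.

These explanations separate when the target is absent. True cross-reactivity should persist without L. acidophilus, whereas capture through aggregation or borrowed coat should disappear. As it stands, then, the routine can flag a batch but cannot support rejecting it.

Before discarding a flagged batch, run the same capture and controls on the other five species, grown without L. acidophilus and loaded at their usual numbers. Score the suspect species as the fraction of its input recovered, since your original denominator will be gone. Commission a new immunization only if capture remains above both controls at a level sufficient to explain the contamination. If it falls to background, keep the batch.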